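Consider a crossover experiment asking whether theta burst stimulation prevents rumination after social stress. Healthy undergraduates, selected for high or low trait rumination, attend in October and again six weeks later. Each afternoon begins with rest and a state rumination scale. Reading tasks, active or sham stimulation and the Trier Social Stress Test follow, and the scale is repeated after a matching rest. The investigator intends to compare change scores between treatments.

Each change score combines whatever happened before the stressor with the response to it. Rumination can decline during the preliminaries, and a repeated stressor may add little. Among high ruminators, expect reliable increases over the opening score to dwindle from roughly 40% to a few percent, with perhaps a third finishing reliably lower. Pulse, stress and negative affect may rise throughout.

Therefore, take another rating immediately before stress. For both baselines, calculate (post − pre) / (SD × √(2 × (1 − r))), fixing the baseline standard deviation SD and reliability r across visits. Within each visit and trait group, count indices above 1.96, below −1.96 and in between.

If neither baseline shows a mean rise or increases clearly exceeding the 2.5% expected by chance, that visit says little about prevention. Include treatment order in the model, since an active-minus-sham difference that changes sign with order points to a visit effect. Prespecify an October-only comparison and recalculate its power. New experiments should favor parallel groups exposed once.

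The evidence comes mainly from healthy young women, so pilot both exposures in other populations.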